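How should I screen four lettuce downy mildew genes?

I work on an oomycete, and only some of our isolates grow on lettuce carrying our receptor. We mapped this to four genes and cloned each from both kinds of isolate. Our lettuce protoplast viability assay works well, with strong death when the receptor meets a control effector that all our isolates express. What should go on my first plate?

Put that control effector into your test wells too. Isolates that grow despite expressing it may carry a suppressor, and mapping would find that variable gene while missing the shared effector. With receptor alone, a suppressor shows nothing.

Test every allele both with receptor and with receptor plus a fixed effector dose, including neutral filler DNA and receptor-free controls. Look for viability restored only by the growing isolate's allele, with neither allele changing the baseline. Nobody knows how common suppression is, so keep the simple pairs, which will reveal ordinary recognition.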